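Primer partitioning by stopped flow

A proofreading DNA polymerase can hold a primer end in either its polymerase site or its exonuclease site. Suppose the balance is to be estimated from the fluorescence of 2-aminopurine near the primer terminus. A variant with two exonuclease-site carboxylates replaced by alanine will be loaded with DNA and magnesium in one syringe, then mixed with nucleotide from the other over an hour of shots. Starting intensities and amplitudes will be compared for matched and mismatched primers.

The DNA spends up to an hour with enzyme and magnesium, however brief each shot may be. Even slow excision could accumulate over that time. Released 2-aminopurine is much brighter than the base stacked in DNA, and could be mistaken for primer ends unstacked in the exonuclease site.

The substitutions alone do not guarantee intact DNA. The comparable SARS-CoV-2 nsp14 mutant, D90A/E92A, can give a slow signal on 2-aminopurine RNA with its partner nsp10, although laboratories differ and some detect no activity by other readouts. Whether this polymerase variant cuts must be determined directly.

1. Prepare each DNA without enzyme as the baseline, alongside variant and wild-type reactions at the actual syringe concentrations and temperature.
2. Follow fluorescence for the full hour or longer, continuing well beyond the wild-type plateau. Confirm that the baseline is steady.
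3. Quench early and late samples and resolve them on a denaturing gel. Binding also changes fluorescence, whereas shortened primers demonstrate cleavage.
4. If exonuclease activity requires a separate subunit, assay each independently purified component alone. Repurify one that cuts about as well as the mixture. A single-chain polymerase offers no such test.
5. Before ascribing cleavage to the variant, repeat with a new preparation from equipment never used for wild type. The gel cannot tell which enzyme made the cut.
6. Establish the smallest detectable activity with serial dilutions of wild type, and repeat the checks whenever the primer or enzyme concentration changes.

Where cleavage appears, shorter holding times are worth trying, provided the gel confirms that they preserve the primer. Where it does not, report it as undetected within the measured limit. Calculate partitioning only from shots collected during the period in which both matched and mismatched primers remain intact.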